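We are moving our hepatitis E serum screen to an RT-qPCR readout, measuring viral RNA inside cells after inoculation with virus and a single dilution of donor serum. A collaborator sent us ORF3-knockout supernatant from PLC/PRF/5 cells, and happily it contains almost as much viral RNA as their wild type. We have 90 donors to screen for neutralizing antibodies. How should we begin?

Begin by removing the viral envelope. That generous RNA yield is typical of PLC/PRF/5 cells, which export membrane-wrapped particles even without ORF3. Antibodies cannot reach those capsids, so positive donors would look negative whichever instrument you used.

Give the knockout the usual wild-type treatment of 1% sodium deoxycholate for 2 hours at 37°C, followed by 50 kDa ultrafiltration. Keep the retained virus and set your dose from its new infectious titer. Because the evidence comes from one strain, check treated and mock-treated aliquots with known positive and negative sera before using donor samples.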